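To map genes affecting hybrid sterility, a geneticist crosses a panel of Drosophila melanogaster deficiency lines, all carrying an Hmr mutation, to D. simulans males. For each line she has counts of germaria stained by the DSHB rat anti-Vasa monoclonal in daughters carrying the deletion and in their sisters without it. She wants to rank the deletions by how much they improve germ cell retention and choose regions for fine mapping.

Each score equals real occupancy, p, multiplied by the chance, s, that an occupied germarium stains. Apparent rescue is therefore p₁s₁ − p₀s₀, comparing carriers with sisters. Recovering p₁ − p₀ directly requires both chances to be near one.

They may be near zero. Through stage 3, hybrid germ cells show only simulans Vasa, which this melanogaster-reactive monoclonal cannot recognize. Real rescue could vanish, while earlier melanogaster expression could imitate rescue.

Recount with an antibody proven on germaria of both species, then rank the differences. The expression pattern is unverified across genotypes, so co-stain each with both antibodies.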